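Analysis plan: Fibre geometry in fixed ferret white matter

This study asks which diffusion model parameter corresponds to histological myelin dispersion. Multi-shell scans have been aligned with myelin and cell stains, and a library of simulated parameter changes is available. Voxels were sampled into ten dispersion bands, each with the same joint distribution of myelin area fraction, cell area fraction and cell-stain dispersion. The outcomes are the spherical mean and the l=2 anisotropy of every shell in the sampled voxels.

Regress the outcomes on centred myelin dispersion alone, with an intercept. Adjustment becomes necessary when myelin density falls as dispersion rises, since a slight leak into the spherical mean can then favour an exchange of axons for extra-axonal space. Our bands share the same distribution of the other stain metrics, so sampling has already removed that association.

We will multiply the slopes by the dispersion range, bootstrap their uncertainty, and compare the resulting change with the library. The most probable candidate will be reported, provided its predicted pattern fits the observations.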